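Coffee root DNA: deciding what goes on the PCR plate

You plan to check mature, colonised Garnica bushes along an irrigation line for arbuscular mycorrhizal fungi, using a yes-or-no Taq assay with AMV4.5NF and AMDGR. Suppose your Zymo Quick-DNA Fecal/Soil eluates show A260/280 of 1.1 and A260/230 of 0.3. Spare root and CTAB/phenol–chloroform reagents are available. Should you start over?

No. With this kit and these roots, such eluates produce the expected band. Starting over with CTAB improves the ratios slightly and loses the band at the same nominal DNA input.

Try each eluate at four strengths: undiluted, 1:10, 1:50 and 1:250. Pair every tube with one spiked with amplifiable target, which shows whether the eluate blocks PCR. Confirm that the spike works by itself and that a template-free tube is empty on the gel. Retain any eluate that yields about 300 bp unspiked, and put that dilution on the plate.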